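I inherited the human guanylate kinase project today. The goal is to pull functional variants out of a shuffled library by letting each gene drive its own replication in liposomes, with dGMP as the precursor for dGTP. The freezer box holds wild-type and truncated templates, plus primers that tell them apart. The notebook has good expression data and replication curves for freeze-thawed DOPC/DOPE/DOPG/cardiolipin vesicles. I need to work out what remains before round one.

Above all, I need to put separately made wild-type and truncated liposomes in the same tube, using a membrane with about 30 mol% cholesterol, and see whether the truncated DNA gets copied. The notebook shows that the chemistry runs, but selection also needs the product to stay with its maker. I would like to trust the phosphate charges, yet nucleotides may still get out. One gene per vesicle would be no defense against that.

For 10 mg of lipid, I'll combine 1.74 mg cholesterol with 4.13 mg DOPC, 2.81 mg DOPE, 1.00 mg DOPG and 0.32 mg 18:1 cardiolipin. The closer packing should slow escape. I'll make the inherited membrane too, and prepare replicates of both.

Each membrane needs a wild-type tube, a truncated tube and a 1:1 mixture, with DNase outside throughout. I must combine the populations after the last thaw, since freezing them together could exchange their contents. Premixing the DNA would likewise leave me unable to tell feeding from shared occupancy.

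I'll run both qPCR assays on starting and final samples and work out A = E^(Ct_start − Ct_end). E is the factor per cycle, which is 2 for perfect doubling. If the truncated template's A is larger in company than alone, I have cross-feeding. Wild-type A divided by truncated A in the mixture is my enrichment.

I'll pick whichever membrane enriches more, provided I can recover enough wild-type DNA. I expect some feeding to survive, and if there is a lot, I'll try diluting or capturing the escaped product and rerun the tubes. There is little evidence behind 30% and no known optimum, and my readout only implies leakage.

Last comes a rehearsal with premixed templates. Weaker enrichment there would point to co-encapsulation, so I'd cut the DNA concentration. Then I can book several rounds, expecting each to multiply the odds of a functional gene by roughly my enrichment.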